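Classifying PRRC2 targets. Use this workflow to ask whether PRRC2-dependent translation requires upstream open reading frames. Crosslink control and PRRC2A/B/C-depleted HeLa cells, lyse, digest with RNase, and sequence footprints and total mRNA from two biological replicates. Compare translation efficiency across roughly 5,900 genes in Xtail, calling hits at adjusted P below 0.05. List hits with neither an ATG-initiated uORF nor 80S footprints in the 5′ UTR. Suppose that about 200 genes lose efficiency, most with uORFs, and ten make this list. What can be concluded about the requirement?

Ten exceptions among 200 hits is about the number of false discoveries that a 5% false discovery rate allows. That rate applies to the whole list, and a subset chosen for breaking the pattern can be far worse. If true targets need uORFs, every correctly annotated hit without one will be a false positive.

Not all false hits would land in this subset, since many would have uORFs by chance. If roughly a third to a half of tested genes pass the filter, about three to five would be expected, and error estimates from two replicates are uncertain enough that ten is not convincingly more. Sparse leader coverage can also hide non-ATG uORFs or alternative leaders.

If uORFs are enriched relative to expression-matched unaffected genes, the data support a preference for uORF-containing mRNAs. The ten genes neither establish uORF-independent regulation nor confirm a strict requirement. Treat them as candidates, retest them in independent knockdowns, and assay their verified leaders in reporters normalized to mRNA. Test the requirement directly by mutating uORF start codons in responsive leaders.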